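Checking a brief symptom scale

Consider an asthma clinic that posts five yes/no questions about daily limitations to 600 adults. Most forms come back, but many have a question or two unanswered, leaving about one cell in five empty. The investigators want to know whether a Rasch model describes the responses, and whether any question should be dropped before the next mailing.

Real answers scatter around their probabilities: among people with a 70% chance of saying yes, three in ten say no. The Q1 test expects this scatter when it compares observed and predicted item counts within score groups. Giving every blank its likeliest value for that person and item removes it, and estimating the parameters again does not bring it back. With this much missing, even at random, a valid short scale may fail about as often as it passes, or worse.

The clinic should therefore use marginal maximum likelihood on the available responses, allow for a modest excess of rejections, and cross-check fit on complete forms. Where a filled table is essential, each blank gets a random draw with P(yes) = 1/(1 + exp(δ − θ)), where δ is item difficulty and θ is the person's trait level. Only respondents with three or more answers qualify, and reported difficulties come from the unfilled fit.

Substituting a person's rounded mean is no remedy, because it can pass Q1 while exaggerating variance and reliability. Before dropping a question, run the entire procedure on simulated Rasch data with similar gaps.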